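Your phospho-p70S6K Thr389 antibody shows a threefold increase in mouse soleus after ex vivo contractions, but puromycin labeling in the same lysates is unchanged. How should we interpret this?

The likeliest interpretation is that contractions activated mTORC1, but global protein synthesis had not risen when you labeled. Thr389 phosphorylation reports signaling and need not track translation. During and shortly after contractions, calcium signaling and energy stress can suppress translation, partly through eEF2 phosphorylation, while the rise in synthesis often takes hours. For now, report increased p70S6K phosphorylation without a detectable change in synthesis at that time point.

Start with the lysates you have. Check total p70S6K, then blot for phospho-eEF2 Thr56, phospho-AMPK Thr172 and 4E-BP1. Raised eEF2 or AMPK phosphorylation would support a temporary brake on translation, although normal values would not exclude an earlier one. Next time, collect muscles after one and three hours of recovery, adding 1 µM puromycin for only the final 30 minutes and keeping time-matched contralateral controls.

The second possibility is that the bath conditions limit the response. Plain Krebs buffer supplies no amino acids, and in stretched mouse EDL even supplemented Krebs can support signaling without a detectable rise in synthesis. That may not hold for contracting soleus, but if you use buffer, try a few pairs in high-glucose DMEM and measure both endpoints. Contractions can also leave the muscle core hypoxic. Use young mice, gas continuously with 95% oxygen and 5% carbon dioxide, and consider running at 30 °C, particularly if force recovers poorly.

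Finally, the assay may be missing a modest change, since a 20% rise is easily lost in a smear. Run a lysate dilution series to confirm linearity, normalize whole lanes to total protein, and include a sample without puromycin. Check whether the confidence interval for your paired differences actually excludes the effect you expected.

The most useful additional control is a few resting pairs incubated with and without 100 nM insulin. If insulin also fails to increase labeling, fix the preparation or assay first. If it works but contractions do nothing at either recovery time, even in DMEM, your protocol probably does not raise global synthesis much ex vivo, and I would move to nerve stimulation in vivo, sampling three to six hours later.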